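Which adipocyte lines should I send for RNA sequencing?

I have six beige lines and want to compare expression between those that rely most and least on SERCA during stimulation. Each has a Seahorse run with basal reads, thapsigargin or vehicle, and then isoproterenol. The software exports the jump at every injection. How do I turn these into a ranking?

Ranking on the isoproterenol jumps could sort your lines by how much thapsigargin raises their resting respiration. A higher floor shortens the jump even under an identical peak, so you would be sequencing for the wrong trait.

Export the actual rates instead: basal (B), after thapsigargin or vehicle (D), and peak (P). Score each line's group means as 1 − (P − B)drug / (P − B)vehicle, and list D − B separately. Call a line reliant only if P − B drops without toxicity. If none drops, these runs give you no contrast to sequence.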